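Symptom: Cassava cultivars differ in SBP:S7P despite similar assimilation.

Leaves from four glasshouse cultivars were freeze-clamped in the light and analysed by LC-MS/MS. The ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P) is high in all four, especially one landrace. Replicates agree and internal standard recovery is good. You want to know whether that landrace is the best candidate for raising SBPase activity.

Likely cause: Part of the SBP peak may lie outside the Calvin–Benson cycle. In cassava, about half can remain unlabelled in ¹³CO₂, and in maize even more. An inactive pool or a compound with matching retention, mass and fragmentation could be responsible. Good recovery excludes neither.

Remedy: Measure the fraction that labels in all four cultivars. Variation among cultivars and conditions is untested, so do not borrow a factor or expect the error to cancel.

1. Supply humidified air containing ¹³CO₂ at ambient concentration, under growth light and temperature. Freeze-clamp without shading at intervals from ten seconds to sixty minutes. Include unlabelled controls.
2. Quantify all isotopologues of SBP, S7P and neighbouring intermediates, and correct for natural abundance. Enrichment is E = Σ(i × mᵢ)/n, where mᵢ is the fraction with i labelled carbons and n is the carbon number.
3. Inspect the plateaus, expecting at least 75–80% for most intermediates. If SBP matches them, keep its total. If it stays low while S7P labels strongly, correct it. If everything is low, check gas delivery and photosynthesis.
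4. Take each active fraction as f ≈ 1 − m₀ at the plateau. This should roughly equal E divided by the enrichment of well-labelled intermediates.
5. Report both the raw ratio and (SBP × f_SBP)/(S7P × f_S7P). The latter is a reasoned estimate that assumes full turnover of the active pool and no labelling of the rest.
6. Analyse profiles with and without SBP, trusting conclusions common to both. Use leaves harvested under comparably limiting light, and compare normalisation by fresh weight, chlorophyll, protein and carbon share (amount times carbon number, divided by the sum of those products). No normalisation repairs the ratio.

Without labelling, mark the ranking as unvalidated. Even after correction, showing that SBPase controls flux requires altering its activity and measuring assimilation.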